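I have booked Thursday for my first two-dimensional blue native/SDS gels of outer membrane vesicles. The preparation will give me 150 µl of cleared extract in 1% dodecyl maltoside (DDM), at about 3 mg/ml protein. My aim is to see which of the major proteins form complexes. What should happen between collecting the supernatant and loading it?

Plan to wash it, because directly loaded vesicle extracts can smear enough to conceal complexes, possibly through lipid that clearing leaves behind.

Reserve 50 µl. Mix the remaining 100 µl with 900 µl of chilled native buffer containing 0.5% DDM, and spin it back to 100 µl in a 100 kDa centrifugal ultrafilter, keeping it cold. Recheck the protein concentration and add dye only at loading. The benefit is not established across organisms, so run equal protein from the reserve and look for sharper columns of spots after washing.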